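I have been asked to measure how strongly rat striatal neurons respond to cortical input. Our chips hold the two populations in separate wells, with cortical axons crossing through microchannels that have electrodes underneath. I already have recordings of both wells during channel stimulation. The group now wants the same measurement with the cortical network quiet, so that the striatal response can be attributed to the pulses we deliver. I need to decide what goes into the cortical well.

I need those axons to conduct, which argues against tetrodotoxin. It can apparently seep into channels even against a counterflow, erasing most evoked responses. I will instead give the cortical well CPP and CNQX, 50 µM each, which block excitatory synapses and spare conduction. I will keep the striatal medium 2 mm higher, wait 20 minutes, and stimulate again. Cortical responses should disappear while striatal ones persist. The evidence comes from hippocampal cultures in one device design, so I must confirm both outcomes against my own baseline.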